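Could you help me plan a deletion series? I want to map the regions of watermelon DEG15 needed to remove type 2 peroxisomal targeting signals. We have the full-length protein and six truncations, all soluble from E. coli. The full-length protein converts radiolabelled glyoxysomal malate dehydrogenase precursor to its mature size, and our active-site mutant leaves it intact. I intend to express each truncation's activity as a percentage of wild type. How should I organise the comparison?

First make your full-length protein prove itself on thiolase and glyoxysomal citrate synthase precursors. The malate dehydrogenase junction is so easily cut that unrelated proteases, and DEG15 acting as a general protease, also give the mature band. Your mutant shows that DEG15 does the cutting, but you could still be mapping the wrong activity.

1. Translate all three precursors with radiolabel and clear aggregates at 50,000 × g for 20 minutes.
2. Purify enzyme on the day and inspect it on a gel, since it can degrade overnight at 4°C.
3. Combine 10 µL enzyme with 10 µL substrate, with either 2 mM calcium plus calmodulin or 2.5 mM EDTA/EGTA. Incubate at 30°C for three hours and overnight.
4. Run buffer-only and mutant reactions beside mature size markers. These conditions are unvalidated, so include plant-derived DEG15 dimer, if available, to confirm cleavability and set thresholds.
5. Separately, incubate enzyme with 0.13% β-casein at 30°C, sampling at 0, 4 and 24 hours. Digestion indicates general proteolysis.

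Compare the truncations in vitro only if wild type gives discrete mature products from both thiolase and citrate synthase, with none in the negative controls. Weaker processing with chelators adds support.

Be ready for wild type to fail. Soluble bacterial DEG15 may be incompletely folded, and calcium and calmodulin may not rescue it. In that event, keep the standard and move the deletion series into a deg15 knockout plant. Preserve the peroxisomal targeting signal on every construct, use full-length DEG15 as the positive control, and immunoblot for precursor and mature thiolase and malate dehydrogenase. The latter is informative there because its processing in plants depends on DEG15. Before calling a region essential, confirm that the truncation lacking it accumulates as protein, since a transcript cannot exclude instability.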